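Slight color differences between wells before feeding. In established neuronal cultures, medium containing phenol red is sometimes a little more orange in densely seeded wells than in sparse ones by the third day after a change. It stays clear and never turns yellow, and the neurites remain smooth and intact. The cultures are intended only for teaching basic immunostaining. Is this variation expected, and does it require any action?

Yes, this is expected, and it needs no action. Denser wells produce more lactate and CO2, so their pH falls a little further between feeds and phenol red shifts from red toward orange. Clear medium and smooth, intact neurites indicate that the cultures are fine for teaching immunostaining.

Keep to the usual schedule, typically a half change with warm medium every three to four days. If the dense wells ever start approaching yellow before a feed, give them a little more medium or feed a day earlier.

The range of densities could even be useful in class:

- Sparse wells show individual axons and dendrites most clearly.
- Dense wells make stained cells easy to find, but can peel off as a sheet, so have students pipette slowly against the wall.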